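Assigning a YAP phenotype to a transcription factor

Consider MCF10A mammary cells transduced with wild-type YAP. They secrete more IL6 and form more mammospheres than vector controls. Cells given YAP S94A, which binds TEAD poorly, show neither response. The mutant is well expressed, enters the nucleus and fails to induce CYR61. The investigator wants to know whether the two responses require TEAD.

An inactive mutant shows only that the altered region matters. S94A disturbs association with serum response factor (SRF) too, which none of these controls would reveal. Indeed, lowering TEAD can enhance the very responses that S94A eliminates.

The central experiment is therefore to deplete TEAD in the presence of wild-type YAP. Measure the paralogs and silence those expressed, typically TEAD1, TEAD3 and TEAD4. Cross control or TEAD shRNA with vector or YAP. Avoid hyperactive YAP, whose anchorage-independent growth confounds sphere counts. Once CYR61 and ANKRD1 have fallen, inspect the raw baselines and calculate for each response:

R = (YAP − vector with TEAD shRNA) / (YAP − vector with control shRNA).

In healthy cells, R near zero supports a TEAD requirement. R around one or higher argues against it, though residual TEAD could still contribute. Values between suggest partial dependence or incomplete silencing. Confirm specificity with shRNA-resistant TEAD.

The SRF explanation has little evidence beyond basal-type mammary cells. A parallel SRF knockdown tests whether it applies.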